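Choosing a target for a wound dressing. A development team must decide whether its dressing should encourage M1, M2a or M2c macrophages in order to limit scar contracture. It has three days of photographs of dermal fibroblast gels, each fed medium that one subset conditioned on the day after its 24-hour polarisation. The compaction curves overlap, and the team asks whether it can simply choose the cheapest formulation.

Curves like these come from cultures whose first medium was discarded to remove the polarising agents. The brief M1 surge of TNF-α, IL-1β and IL-18 leaves with it, so overlap cannot establish that the targets are interchangeable.

Before choosing, assay each subset's first-day medium and reproduce its secreted factors with recombinant proteins, omitting the agents, which affect compaction themselves. Confirm that this cocktail, with cell-free aged agents restored, compacts gels as the first-day medium does. Then let the cocktails alone inform the choice, remembering that they represent only the factors included.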